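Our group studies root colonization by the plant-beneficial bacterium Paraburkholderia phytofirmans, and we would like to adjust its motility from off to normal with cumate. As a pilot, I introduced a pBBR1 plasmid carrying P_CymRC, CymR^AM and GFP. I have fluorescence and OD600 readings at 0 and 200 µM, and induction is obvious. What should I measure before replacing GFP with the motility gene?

Those two readings show induction, but you also need a low baseline and usable intermediate levels. CymR^AM works against both. Its S110G and A171V changes increase leak and narrow the titration range on pBBR1 in E. coli and Burkholderia.

Return both positions to wild type, Ser110 and Ala171, leaving the engineered promoter and codon-optimized gene otherwise intact. This is your best candidate, but its advantage needs confirming in your species. Compare it with the evolved and canonical circuits on one backbone, and check whether your strain degrades cumate.

Measure a solvent control and doses from a few micromolar upward until output plateaus. Subtract the blanks from fluorescence and OD600, take their ratio, and inspect the floor, ceiling and graded interval separately. Look for residual expression by western blot and then by a sensitive enzyme assay against an enzyme-free strain. Try single-copy integration if meaningful leak persists.

In the motility assays, include empty-circuit and circuit-free plasmids, each with and without cumate, because the repressor itself may alter physiology.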